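What else changes when you block something?

In neurons, a drug that closes chloride channels also shifts the membrane voltage. That shift probably pushes chloride inward through other openings, so the concentration can climb when the experimenter expects it to drop.

In amyloid assays, an inhibitor stops small protein clusters from forming on fibrils. It also disarms clusters that arose independently of fibrils. Their lost ability to puncture membranes is then wrongly counted toward the fibril route.

Both readouts combine two actions. The extra one can reverse the expected effect or inflate it.

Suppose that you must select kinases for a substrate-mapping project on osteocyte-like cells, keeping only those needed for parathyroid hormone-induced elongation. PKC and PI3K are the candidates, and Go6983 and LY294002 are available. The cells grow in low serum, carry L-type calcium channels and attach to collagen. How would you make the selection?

The convenient choice, one drug per candidate, again leaves extra actions hidden.

| Blocker | Intended target | Additional action |
|---|---|---|
| Neuronal drug | Chloride channels | Shifts voltage |
| Amyloid inhibitor | Fibril route | Disarms other clusters |
| Go6983 | PKC | Reportedly affects L-type channels |
| LY294002 | PI3K | Reportedly affects the same channels |

Suspect inflation, as with amyloid. One shared off-target could get both kinases selected, despite flawless replication, viability and phosphorylation controls. Build these into the first plate:

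- Give each drug an unrelated partner, such as wortmannin at up to 1 µM for LY294002. Replenish it and check phospho-Akt.
- Apply activators such as PMA alone, to test sufficiency.
- Titrate nifedipine and diltiazem, confirming any channel role by knockdown.
- Keep a kinase only if independent interventions support it.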